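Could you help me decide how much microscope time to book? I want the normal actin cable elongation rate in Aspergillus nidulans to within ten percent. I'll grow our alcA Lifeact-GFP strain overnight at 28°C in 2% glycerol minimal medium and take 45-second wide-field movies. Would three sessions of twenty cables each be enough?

All sixty cables will carry a label while they grow. When a probe alters its target, every replicate shares the alteration, and averaging can't remove it. An antibody used to watch protein secretion, for instance, can trap that protein at its exit sites, in control cells too.

Your Lifeact stabilizes actin, so extra sessions would only sharpen an underestimate. Glycerol suits alcA-driven GFP-tropomyosin, but makes enough Lifeact to slow elongation about sixfold.

Switch to 2% threonine plus 0.01% glucose, which lowers expression and recovers most of the speed. Book a pilot session to try glucose levels around that value, and pick the faintest you can track, expecting roughly 0.4–0.6 µm/s. Set your sample size from the variation among cultures in that medium. Residual slowing could still exceed your ten percent, so also reserve time for a separate GFP-tropomyosin strain on 2% glycerol.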